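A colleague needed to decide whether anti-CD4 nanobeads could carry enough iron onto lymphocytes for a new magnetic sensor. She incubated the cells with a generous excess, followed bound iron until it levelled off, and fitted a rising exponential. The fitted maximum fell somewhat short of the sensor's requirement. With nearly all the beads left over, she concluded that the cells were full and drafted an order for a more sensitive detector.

Taking one incubation's plateau as capacity is customary, but it can miss half the attainable load. Leftover beads may simply be poor binders, although that explanation is unconfirmed. Before ordering, she should pellet the cells, discard the supernatant, and add fresh beads for another 30 minutes at 4°C, repeating until iron per cell stops increasing. Three rounds is a sensible starting point, with antigen-negative cells alongside to expose nonspecific binding. She should judge the sensor against that final load. If fresh beads add nothing, her conclusion holds.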